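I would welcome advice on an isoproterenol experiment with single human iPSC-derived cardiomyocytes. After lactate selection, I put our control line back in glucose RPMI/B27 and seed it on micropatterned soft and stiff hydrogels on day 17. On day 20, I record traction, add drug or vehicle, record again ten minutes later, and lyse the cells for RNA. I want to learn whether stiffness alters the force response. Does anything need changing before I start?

You can keep your culture protocol. Going back to glucose becomes a concern when isolated cells are tracked for weeks, since their early strength tends to give way to weakening and earlier death, most noticeably on stiff gels. That kind of work calls for staying in lactate. Your recordings are ten minutes apart on day 20, and the cells are then lysed, so the later decline cannot affect them.

Use the same glucose medium for every group, and hold temperature steady. Pace at 1 Hz and confirm capture before and after dosing, because both isoproterenol and stiff gels can make cells outrun the stimulus. Report how many escape pacing.

For each captured cell, divide force after dosing by force before dosing. Take the geometric mean of those ratios, divide the drug value by the vehicle value, and compare the result between stiffnesses across independent differentiations.

Experience with these media varies among labs, so check on a spare gel that your cells give stable force over ten minutes. Then go ahead.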